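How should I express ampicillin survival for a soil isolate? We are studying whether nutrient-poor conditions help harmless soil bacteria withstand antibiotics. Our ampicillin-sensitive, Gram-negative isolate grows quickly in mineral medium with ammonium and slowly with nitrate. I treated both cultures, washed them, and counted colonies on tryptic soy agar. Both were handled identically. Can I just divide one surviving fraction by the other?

Identical handling does not guarantee equal recovery. Survivors with damaged walls can die on rich agar even though they would regrow in their original liquid. Fast cultures may be undercounted by tens of times and slow ones hardly at all, exaggerating the benefit of nitrate. Evidence beyond enteric bacteria is thin, so test your isolate.

Wash out the drug and resuspend to the starting volume, keeping ammonium cells in ammonium medium and nitrate cells in nitrate medium. Run at least three tenfold dilution series in those media, out to sterile wells. Incubate at the usual temperature, protected from drying, for the lag plus about 28 doublings and until no new wells grow. Read the positive wells against a most probable number (MPN) table, then divide by a pretreatment MPN.

Plate the same suspensions too. For each nitrogen source, MPN divided by the plate count should start near one. If it rises unequally after treatment, base your comparison on MPN. Three wells per dilution leave about fivefold uncertainty either way, so smaller effects need more wells and independent cultures.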